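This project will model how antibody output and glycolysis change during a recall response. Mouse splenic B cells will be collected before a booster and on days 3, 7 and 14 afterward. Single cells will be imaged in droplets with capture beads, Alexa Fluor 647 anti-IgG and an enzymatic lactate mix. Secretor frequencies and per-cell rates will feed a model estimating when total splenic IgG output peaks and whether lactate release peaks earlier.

A curve fitted directly to these rates could put the IgG peak on the wrong day. In lactate mix, a subset of B cells destroys the probe's fluorescence, and that subset can range from about a tenth to a majority as immunization and timing change. Counting them as nonsecretors can understate output. Deleting them selects for lower lactate and possibly higher IgG. Modeling will therefore follow these steps.

1. On every collection day, the same suspension will be encapsulated with and without lactate mix. This is the essential control, because neither cell-free standards nor a single day's check can represent the whole response.
2. Images will be taken every ten minutes throughout the assay. Whole-droplet intensity will be stored separately from bead-to-droplet ratios, which can obscure dye destruction.
3. Each occupied droplet's percentage loss will equal 100 × (starting intensity − lowest later intensity) / starting intensity. The flagging limit will be the median plus three standard deviations among occupied droplets without mix. Flagged images will be reviewed for tracking and stitching errors.
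4. Nearby empty droplets will control for photobleaching. Cell-free droplets containing complete mix and added lactate will show whether the reaction alone affects the dye.
5. An extra complete-mix aliquot will receive about 10 mM N-acetylcysteine for 30 minutes before encapsulation and within the droplets, to check that flagging returns to baseline. Its rates will stay out of the model because the scavenger may change the cells and assay chemistry.
6. Flagged fractions will be tabulated by day, with the corresponding IgG values coded as unmeasurable.
7. Selection bias will be estimated by comparing unflagged cells' secretor frequencies and rates with the matched mix-free aliquot. If fading is substantial, the entire IgG time course will come from mix-free runs, and paired IgG and lactate results will be labeled as covering unflagged cells only.

Fading will not be modeled as NADPH oxidase activity. That explanation is unproven and would need confirmation with inhibitors or knockouts.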